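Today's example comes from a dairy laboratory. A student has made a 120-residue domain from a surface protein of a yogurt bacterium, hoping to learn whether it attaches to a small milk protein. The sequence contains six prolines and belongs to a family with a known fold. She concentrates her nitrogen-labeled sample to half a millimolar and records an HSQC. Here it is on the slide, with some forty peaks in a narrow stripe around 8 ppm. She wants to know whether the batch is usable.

Many of you would throw it out as random coil. But subtract the prolines and the first residue, and she is owed 113 peaks. Where are the rest? Some may overlap. Others may be invisible, because the linewidth of a rigid residue rises roughly with particle mass. Let a folded protein clump, and all you see are its floppy parts.

So she should first try to separate the molecules. She takes the sample down to around 20 micromolar and runs it for much longer. Next she brings in the mild detergent CHAPS, a little at a time, to around 10 millimolar, with pH and temperature unchanged. At every stage she counts. If widely scattered peaks return, the fold was probably there all along, and she keeps the mildest condition giving close to 113. Nobody can promise that outcome, but it costs only an aliquot.

Now, detergent may also obstruct binding. For that question she leaves it out, labels the milk protein instead, and adds a slight excess of unlabeled domain. Peaks that weaken or move suggest contact, provided a nonbinding control domain leaves them alone.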